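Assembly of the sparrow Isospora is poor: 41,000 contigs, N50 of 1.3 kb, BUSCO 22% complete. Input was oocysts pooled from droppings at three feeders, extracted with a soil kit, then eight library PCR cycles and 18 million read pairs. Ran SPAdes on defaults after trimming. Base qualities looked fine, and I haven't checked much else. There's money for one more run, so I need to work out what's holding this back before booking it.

My best bet is that much of the DNA came from bacteria, fungi and food, leaving little Isospora coverage. Next is a mixture of strains or species, which is likely with pooled droppings. At 2 × 150 bp you have roughly 100-fold coverage of a pure 50 Mb genome, and eight PCR cycles is reasonable.

Map the reads back and plot contig GC against coverage, coloured by taxonomy, using BlobToolKit with DIAMOND hits. Mostly foreign reads, with coccidian contigs below about 10 to 15-fold, indicate contamination. Good depth with abundant intermediate-frequency variants or several mitochondrial COI haplotypes indicates a mixture. You may have both. Check insert sizes too, since soil kits can shear DNA, and use BUSCO's coccidia set.

If depth is decent, remove clear contaminants, keep unclassified sequence and try metaSPAdes before spending anything.

For contamination, float the oocysts, treat with about 2% sodium hypochlorite for 10 to 15 minutes on ice, and wash thoroughly before extraction. For a mixture, use one heavily shedding bird, sampled in late afternoon when output peaks. I'd do both, and shorten the beating if inserts were small.

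If a bleached aliquot stays dirty, try shaking the rest in 2% potassium dichromate at room temperature for about five weeks before washing and bleaching. This can enrich Eimeria DNA, probably because foreign DNA decays, but is uncertain for Isospora, so track parasite copies per nanogram by qPCR.

Check the new library with a shallow spike-in, then aim for 50-fold parasite coverage. Choose long reads if you recover enough intact DNA, and otherwise use a low-input Illumina library.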